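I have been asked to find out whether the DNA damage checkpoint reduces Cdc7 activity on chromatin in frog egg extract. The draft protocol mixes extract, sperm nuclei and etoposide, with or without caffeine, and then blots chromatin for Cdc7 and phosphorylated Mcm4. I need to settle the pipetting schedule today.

I should give the sperm about 30 minutes, confirm that nuclei have formed, and only then add etoposide. Otherwise it traps topoisomerase II during decondensation, leaving small nuclei with less Cdc7 regardless of checkpoint signalling. Cdc7 normally outpaces checkpoint-driven dephosphorylation, so losing the Mcm4 shift probably takes both effects. Caffeine could then restore the shift and fool me into crediting the checkpoint alone.

Other labs report mixed results, so I will compare additions at 0, 15 and 30 minutes, with and without caffeine, scoring nuclear size, Cdc7 and Mcm4 separately at matched times.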